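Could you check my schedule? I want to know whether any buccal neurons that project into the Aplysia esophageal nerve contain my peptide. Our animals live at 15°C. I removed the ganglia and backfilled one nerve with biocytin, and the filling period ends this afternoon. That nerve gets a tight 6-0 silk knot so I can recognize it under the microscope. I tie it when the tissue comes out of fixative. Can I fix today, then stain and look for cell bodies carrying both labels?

Fix today and score the double-labeled cells as planned. A three-day wait applies when you tie a nerve in a living animal and infer the source from which side loses staining, since disconnected axons fade slowly. Your knot goes onto tissue that is already fixed, and your evidence comes from biocytin reaching cell bodies, so there is no fading to wait for. Visualize the biocytin, immunostain for the peptide, and check for both in the same cell. Use several preparations, because small neurons often fail to fill.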